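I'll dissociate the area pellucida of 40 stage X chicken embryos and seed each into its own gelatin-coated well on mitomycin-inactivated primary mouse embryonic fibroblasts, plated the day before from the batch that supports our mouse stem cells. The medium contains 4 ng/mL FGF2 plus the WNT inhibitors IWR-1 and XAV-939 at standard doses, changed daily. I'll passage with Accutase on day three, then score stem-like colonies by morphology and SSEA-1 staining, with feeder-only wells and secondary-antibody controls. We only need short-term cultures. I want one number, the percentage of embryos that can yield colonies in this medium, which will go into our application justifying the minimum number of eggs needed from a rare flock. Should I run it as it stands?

The design treats each embryo as one trial, which suits the question. Forty embryos give a 95% interval of about 15 percentage points either way at worst, which is workable for budgeting eggs. The feeder-only and secondary-antibody controls address false staining, and long-term pluripotency is not being claimed.

Both WNT inhibitors act on tankyrase, so they could also slow growth, but they belong to the medium under test and their effects properly count in the result. Accutase may cost some cells, though a passage is a fair requirement for a usable culture. Residual mitomycin is unlikely to matter when the same batch supports mouse stem cells.

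That success says less about the feeders' suitability for chicken cells. Besides offering attachment, fibroblasts deposit matrix and secrete activin, BMPs and other signals, in amounts that differ between feeder types. The inhibitors should blunt their canonical WNT signal but will not block the rest, and daily feeding will not remove contact effects. Conventional mouse stem cells benefit from LIF and WNT activity, whereas these cells are being maintained with FGF2 and WNT inhibition. A layer that suits the former could support the latter poorly or encourage differentiation, even within a few days.

This matters because every embryo meets the same feeders. A low percentage could reflect that layer, yet be reported as the limit of the embryos in this medium, and none of the controls would expose the error. The application would then request more rare eggs than necessary.

I would make one change before running it. Divide each dissociated embryo between your primary fibroblasts and a second inactivated feeder, such as STO cells, using smaller wells to preserve seeding density. This needs no extra eggs. Base the application on the better-performing condition, reporting its percentage and confidence interval as the yield on that named feeder.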